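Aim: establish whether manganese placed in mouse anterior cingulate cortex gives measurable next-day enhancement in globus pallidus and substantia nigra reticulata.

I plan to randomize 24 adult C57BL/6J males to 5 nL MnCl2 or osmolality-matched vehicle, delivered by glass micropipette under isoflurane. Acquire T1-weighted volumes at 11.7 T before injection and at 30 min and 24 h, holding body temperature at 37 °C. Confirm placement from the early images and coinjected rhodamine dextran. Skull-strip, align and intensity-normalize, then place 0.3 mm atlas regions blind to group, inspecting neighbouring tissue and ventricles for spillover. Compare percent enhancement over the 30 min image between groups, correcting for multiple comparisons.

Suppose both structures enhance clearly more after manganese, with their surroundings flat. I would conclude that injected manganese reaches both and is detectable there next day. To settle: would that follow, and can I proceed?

Manganese leaving the pipette can enter local neurons, track back up the shaft, or escape into cerebrospinal fluid and blood. Escape matters because it could brighten distant tissue without any transport from the cingulate. However, 5 nL is a very small volume, and even a concentrated solution would deliver only a few nanomoles, roughly a thousandth of a typical systemic imaging dose. Leakage into fluid should favour the ventricles and adjoining tissue, while simple diffusion should leave a gradient. The planned inspection covers both, and flat surroundings would argue against them.

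Once inside neurons, manganese travels along axons and can cross synapses. It could therefore reach pallidum and nigra through the striatum or subthalamic nucleus, and both targets may retain it preferentially. That would undermine a claim of direct projections, but the proposed conclusion concerns only arrival and detectability. For the same reason, the dextran need not travel with the manganese, since it only marks the injection site.

Some manganese might arrive before the 30 min scan and be subtracted as baseline. Little should travel several millimetres that quickly, any that did would shrink the effect, and the preinjection image allows a check. Normalization could also distort the result if the bright injection site shifted the scaling between sessions. Such a shift would affect neighbouring tissue too, so it could hardly produce two isolated bright nuclei. Likewise, the 0.3 mm regions fit within both structures, and slight misalignment would mostly dilute their signal.

Finally, brightening could reflect something other than manganese. The vehicle group shares the surgery, anaesthesia and osmotic load, while temperature control limits drift in T1. Concentrated manganese may injure cortex locally, but remote oedema would tend to lengthen T1 and darken the image.

None of these risks is likely to produce the supposed pattern falsely. With fairly high confidence, that result would show that injected manganese reaches both structures and is detectable there next day. The study can proceed as planned.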